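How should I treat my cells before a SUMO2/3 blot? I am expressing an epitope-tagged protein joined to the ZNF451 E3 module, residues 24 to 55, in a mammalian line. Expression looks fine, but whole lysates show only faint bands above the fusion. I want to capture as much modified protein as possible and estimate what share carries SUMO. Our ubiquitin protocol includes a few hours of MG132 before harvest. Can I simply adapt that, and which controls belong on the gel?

Skip the MG132 and enrich your protein by immunoprecipitation. Although SUMO chains can trigger degradation, your fusion may have little degradation to prevent. Meanwhile, proteasome inhibition ties up SUMO2/3 on other proteins and can reduce modification of yours. A shortage of free SUMO is the likely, though unproven, reason, since the module needs one SUMO to transfer and another on the back of the E2.

1. Express the fusion for 24 to 48 hours, with the unfused target and a noncleavable linear target-SUMO2 standard in parallel.
2. Make your inactive control by mutating both SUMO-interacting motifs. A single mutant can look dead in vitro yet remain active in cells.
3. Expose one extra well to the SUMO E1 inhibitor ML792 at 5 µM for four hours. True conjugates should vanish.
4. Lyse otherwise untreated cells in cold Tris-buffered saline with 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors and 20 mM N-ethylmaleimide.
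5. Immunoprecipitate through the tag, then blot for the tag and SUMO2/3. Whole lysates can conceal modification.
6. Calculate R = SUMO2/3 signal / tag signal. Your sample's R divided by the standard's R approximates the share modified, but overestimates it when molecules carry several SUMOs.

Results with MG132 vary between labs, and the evidence for a decrease is narrow. A target that really undergoes SUMO-dependent degradation may still accumulate, so check yours in a separate experiment. Use vehicle, MG132 (20 µM for four hours), cycloheximide (30 µg/mL, started 30 minutes earlier) and both drugs. Measure R, total fusion, ubiquitin conjugates and free SUMO2/3, choosing a gel that retains small proteins.

When R and free SUMO fall together with total fusion unchanged, depletion is plausible. Examine the pellet or a hot SDS lysate in case the conjugates merely became insoluble. Add MG132 to your routine only if it demonstrably helps.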